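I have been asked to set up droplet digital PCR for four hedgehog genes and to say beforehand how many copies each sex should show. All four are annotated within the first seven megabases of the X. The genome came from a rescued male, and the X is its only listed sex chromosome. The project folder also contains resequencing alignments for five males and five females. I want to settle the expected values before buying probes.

Read depth follows the number of copies an animal carries, whatever name the assembler gave the sequence. That matters here because this male's Y may have ended up partly inside his assembled X. If I only ask whether my genes are pseudoautosomal, I overlook that females might have none.

So I will normalise the ten alignments by their autosomal depths and plot the sexes window by window, with zeros left in. A whole-X figure would look normal either way. I need the autosomes too, since my reference gene could sit in a misplaced block.

Where females have double the male depth, I will predict two copies against one. Equal depth means two each. Where females fall below roughly 30% of males, I will provisionally predict none in females and one in males, if the gene is single-copy.

That threshold misses some Y sequence, so doubtful genes will join the candidates in a plain PCR test for male-only product. I must also check whether my primers match a similar X copy. The probes can wait until then.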